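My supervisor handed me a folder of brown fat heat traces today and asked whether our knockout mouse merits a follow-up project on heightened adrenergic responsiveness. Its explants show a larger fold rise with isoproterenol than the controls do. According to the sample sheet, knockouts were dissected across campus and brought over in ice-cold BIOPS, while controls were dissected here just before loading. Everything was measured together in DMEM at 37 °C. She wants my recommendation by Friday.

Before testing those fold changes, I have to account for the fact that only the knockouts were chilled. Ice can cut brown fat's basal heat roughly in half, even in BIOPS and after equilibration, while leaving stimulated heat about the same. That shrinks my denominator and could create the whole phenotype. The lively response tells me nothing about whether the baseline survived.

I will first plot absolute basal and stimulated heat per gram separately. A low baseline with ordinary stimulated output would fit chilling, although genotype and handling cannot be separated here. Doubling the knockout baseline would be guesswork.

I will recommend a repeat before we commit. Both genotypes should go directly into high-glucose DMEM with stabilized glutamine, HEPES and 1% bovine serum albumin, travel at 37 °C, and be loaded within six hours after matched waits. Cooling is unnecessary over that span. The evidence does not exclude slight rundown, so I will also compare held with freshly harvested control tissue, reporting the basal ratio and its confidence interval. The project should depend on the difference persisting.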